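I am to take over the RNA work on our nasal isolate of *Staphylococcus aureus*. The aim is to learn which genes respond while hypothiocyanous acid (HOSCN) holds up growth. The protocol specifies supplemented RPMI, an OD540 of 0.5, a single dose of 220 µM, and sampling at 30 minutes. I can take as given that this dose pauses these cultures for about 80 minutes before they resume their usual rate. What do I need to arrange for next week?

The medium deserves a moment's thought. Mid-log strain COL, in RPMI with 0.75 µM FeCl2 and 2 mM glutamine, grows without notable delay after single doses as high as 250 µM. In LB it stops for one to two hours at about 135–250 µM. Someone who needs a pause and gets none in RPMI therefore has good reason to move to LB.

Our isolate, however, already pauses in RPMI at the dose I will use. It recovers, and the pause comfortably outlasts my sampling time. Changing medium would solve nothing, so I can get on with the ordinary steps.

1. I will generate HOSCN with lactoperoxidase on the day and remove the enzyme by filtration.
2. I will measure how much the stock bleaches 2-nitro-5-thiobenzoate. In a 1 cm cuvette, molarity is ΔA412 × dilution factor / (2 × 14,150).
3. I will grow three independent RPMI cultures to an OD540 of 0.5 and plate samples for starting viable counts.
4. I will divide each culture, bringing one half to 220 µM HOSCN and giving the other the same volume of buffer.
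5. At 30 minutes I will collect RNA from both halves and plate again.
6. I will read the density of what remains for about four hours, so that each RNA sample has its own growth record.
7. Before submitting anything, I will confirm that counts have not dropped below their starting values, because survivors of partial killing can also produce a recovery curve.
8. I will confirm induction of the HOSCN reductase gene, *merA*, by Northern blot. The familiar figure of roughly 30-fold belongs to LB, so I will not make it a pass mark here.

I am keeping the protocol as written, with RPMI, 220 µM and a 30-minute harvest.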